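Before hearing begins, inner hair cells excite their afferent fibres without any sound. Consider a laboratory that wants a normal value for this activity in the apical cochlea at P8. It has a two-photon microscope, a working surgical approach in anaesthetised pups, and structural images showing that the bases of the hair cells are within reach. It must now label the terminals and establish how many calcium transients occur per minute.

The choice of labelling largely determines the answer. Use Snap25-GCaMP6s mice, or combine NeuroD1-Cre with Cre-dependent GCaMP6f. Injecting newborns with AAV9-syn-jGCaMP8f saves breeding, but can lower the detected frequency by about an order of magnitude. Tiny terminals containing little indicator emit so few photons that weak transients vanish, and no later normalisation retrieves them.

Leave the cochlear duct sealed and image both sides of the hair cells for five minutes or longer. Correct motion, segment the terminals, and calculate ΔF/F0 = (F − F0)/F0 from baseline fluorescence F0. Count peaks that exceed two standard deviations of the trace and last more than 200 ms at half height, then divide by recording time. For a hair cell's rate, combine its terminals and treat peaks within one second as one event. One or two per minute is typical.

Evidence for the viral shortfall is limited, and expression has not been separated from indicator or strain effects. Another vector may work well, but should be checked against a transgenic reference before its absolute rates are accepted.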